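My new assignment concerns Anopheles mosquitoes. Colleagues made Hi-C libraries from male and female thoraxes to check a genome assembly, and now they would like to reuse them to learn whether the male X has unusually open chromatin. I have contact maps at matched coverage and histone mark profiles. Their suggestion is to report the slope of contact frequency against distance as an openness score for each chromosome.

Mosquito homologs pair somatically, so that score could also reflect having no partner. An unaccompanied X may flex more and reach distant sites more often with exactly the same chromatin. I need a control that lets it refold, since thinning reads only fixes depth. I'll simulate identically labelled copies twice, once tethered and once apart without tethers, and subtract the paired log-log slope from the unpaired one. A measured shift of that size needn't imply openness. Support comes from a single fruit fly model, so I'll vary tethering and see whether our inactive regions shift too.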